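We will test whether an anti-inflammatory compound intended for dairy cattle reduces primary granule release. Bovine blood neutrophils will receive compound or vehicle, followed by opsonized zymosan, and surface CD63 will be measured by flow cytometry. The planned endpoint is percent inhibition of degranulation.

The obvious analysis compares stimulated CD63 directly. However, in mouse HoxB8-derived neutrophils, signaling knockouts can lower resting CD63, and unmatched assays suggest that staining can persist when cargo release stops. Cattle cells may behave differently, so we will check.

Three independent experiments will measure CD63 and released myeloperoxidase from shared wells, with unstimulated baselines for compound and vehicle. For each readout, inhibition is 100 × (1 − compound increase / vehicle increase). If they agree, CD63 remains the endpoint. If they differ beyond noise, we will confirm with elastase and report cargo release.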